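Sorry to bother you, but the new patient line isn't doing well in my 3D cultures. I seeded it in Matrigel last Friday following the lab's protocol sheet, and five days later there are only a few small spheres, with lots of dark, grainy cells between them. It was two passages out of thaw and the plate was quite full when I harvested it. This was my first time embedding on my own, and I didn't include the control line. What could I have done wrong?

It's no bother, and you may have done the embedding perfectly well. My best guess is that the cells were stressed going in, because they were recently thawed and came from a full plate. The dark, grainy cells are probably dead, while the few spheres show that the gel can support growth.

These are the causes I'd consider, in order:

- The starting culture was too dense or not fully recovered. Give it another passage or two, then harvest at 60 to 80% confluence, having fed it the day before.
- The cells died after dissociation. Assuming these are iPSCs or similarly sensitive cells, include fresh 10 µM Y-27632 for the first 48 hours or so. Digest briefly, pipette gently and aim for about 90% viability. If you embed sparse single iPSCs in Essential 8, which lacks albumin, Y-27632 alone may not be enough. Try adding 1% (w/v) serum albumin alongside it for the first 24 hours, or use 10% CloneR in place of both. This may not help in every lab, so check by counting spheres on day 5 against wells with Y-27632 alone.
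- Too few live cells went in. Sparse cells survive badly, so count after the final spin and try both the sheet's density and double that.
- The gel was diluted or began setting early. Remove nearly all the liquid from the pellet, keep the Matrigel on ice, and let it set for 15 to 20 minutes at 37°C before adding warm medium down the wall.

For the repeat, run the control line alongside with the same reagents, and put some of each suspension into an ordinary coated well. If the patient cells die in 2D overnight too, look at the culture or the harvest. If both lines fail only in 3D, suspect the embedding or 3D medium, and ask someone to watch you do it.

If only the patient line struggles, try seeding small clumps and check for mycoplasma. It could be a real feature of the line, but one run can't tell you that.

Photograph the current wells and keep feeding them for a few days, as bright spheres that keep growing may still be usable. Next time, look at 24 hours, since death that early usually points to the cells, their handling or the seeding medium.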